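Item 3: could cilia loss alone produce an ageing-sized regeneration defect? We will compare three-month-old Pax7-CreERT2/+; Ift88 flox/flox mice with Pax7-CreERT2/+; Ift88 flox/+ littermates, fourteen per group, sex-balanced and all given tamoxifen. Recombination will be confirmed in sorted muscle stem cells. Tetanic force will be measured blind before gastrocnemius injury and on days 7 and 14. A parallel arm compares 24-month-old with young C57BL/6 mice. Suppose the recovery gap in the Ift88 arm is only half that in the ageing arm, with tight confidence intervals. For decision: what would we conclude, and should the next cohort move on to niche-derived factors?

Both groups in the Ift88 arm carry Pax7-CreERT2 and receive tamoxifen, so neither the driver nor the drug explains a gap between them. Littermates, balanced sexes and blinded baseline measurements cover other obvious differences, and tight intervals make chance an unlikely explanation for the shortfall.

But does that arm compare cells without cilia against normally ciliated cells? What gets confirmed is recombination. Deleting Ift88 stops new protein being made, yet quiescent stem cells may retain existing protein and cilia for some time. The old mice have had months to lose theirs, whereas the mutants have had only the interval since tamoxifen. If many cilia remain at injury, they could still govern early activation, which feeds into force at days 7 and 14.

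The controls also lose one Ift88 copy. One is probably sufficient, but any reduction in their ciliation would narrow the gap further. A half-sized defect could therefore reflect either a partial role for cilia or a partial difference in ciliation, and neither genotyping nor precise force measurements can tell these apart.

Would the remainder point to the niche? Not specifically. Old mice also differ in their fibres, innervation, circulation and other stem cell properties, all of which can affect force recovery. Nor need these effects add, so reproducing half the gap would not establish that cilia cause half of the ageing defect.

Before redirecting the next cohort, count ciliated Pax7-positive cells in uninjured muscle from all four groups, timed to match the day of injury. If mutants are largely devoid of cilia, at least as depleted as old mice, and controls resemble young wild types, conclude that cilia loss alone is insufficient in young muscle over this period, and pursue niche factors as one candidate. If cilia persist or controls are depleted, use that cohort to repeat the comparison, with a longer wait after tamoxifen or Cre-positive Ift88 +/+ controls respectively.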